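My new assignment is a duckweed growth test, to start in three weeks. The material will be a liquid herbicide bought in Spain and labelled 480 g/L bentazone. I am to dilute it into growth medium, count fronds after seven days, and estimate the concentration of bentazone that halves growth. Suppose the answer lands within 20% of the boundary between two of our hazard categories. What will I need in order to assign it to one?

Every flask will trace back to the figure of 480, and good pipetting cannot test that figure. For crop insecticides and fungicides sold in France, assays give contents from about a quarter short of the label to about 40% beyond it. Whether a Spanish herbicide behaves similarly is an open question. If it does, a weak bottle would make bentazone appear less harmful and a strong one more harmful, by enough to cross our boundary. So I need this bottle measured.

I'll mix it well, withdraw three portions and dilute each on its own. They will go for chromatography against a certified bentazone standard, together with a portion spiked with a known amount to show recovery. If recovery is poor or the three disagree, I'll get the sampling or assay put right before changing any concentration.

With a trustworthy result, I'll stay with 480 g/L if it agrees within assay uncertainty. If not, I'll calculate from the measured content and give both in the report. The millilitres of product for my stock are 1000 × desired stock concentration (g/L) × stock volume (L) ÷ product content (g/L).

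Should the analysis prove impossible, my first move will be to request the lot's certificate of analysis, and I'll present the concentrations as nominal.

I can hear our technician asking, "Does anyone know why those French packs don't match their labels?"

The cause is unsettled. The biggest gaps are far larger than the scatter between repeat assays, so random noise doesn't account for them. Loose control in manufacturing might, and so might a consistent bias in sampling or analysis. That gives me reason to test my measurement as well as my bottle. I'll order the standard today and book the three portions and the spike ahead of the duckweed work.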